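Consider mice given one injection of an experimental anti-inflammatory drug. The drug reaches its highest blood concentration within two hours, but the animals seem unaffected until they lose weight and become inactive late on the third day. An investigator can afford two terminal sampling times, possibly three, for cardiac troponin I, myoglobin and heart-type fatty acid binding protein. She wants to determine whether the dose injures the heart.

The natural choice is peak exposure plus onset of illness. However, a marker's rate of change equals release minus clearance, so its level reflects recent leakage. Before leakage begins, levels are normal. After it ends, they normalize again, even if damage persists. Both chosen times can thus miss the rise, and routine histology may also look normal. It follows that she should sample between them, against vehicle controls, at about 24 hours and ideally also 6–8. Laboratories disagree on whether elevation outlasts 36 hours, so she needs 48 hours too, and should check the pattern with a time course.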